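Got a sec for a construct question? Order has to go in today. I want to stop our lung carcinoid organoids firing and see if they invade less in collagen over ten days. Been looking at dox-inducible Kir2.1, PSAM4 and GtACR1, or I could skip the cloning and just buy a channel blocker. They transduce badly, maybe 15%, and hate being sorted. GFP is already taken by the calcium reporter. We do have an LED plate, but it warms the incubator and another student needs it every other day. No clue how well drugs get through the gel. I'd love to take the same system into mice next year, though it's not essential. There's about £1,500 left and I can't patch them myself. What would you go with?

Order dox-inducible Kir2.1 with mCherry, in an all-in-one lentivector with constitutive puromycin resistance. Selection gets around the 15% transduction without sorting, and dox works through collagen and in mice. PSAM4 and GtACR1 conduct chloride, which can depolarise tumour cells, and your LED plate won't support ten days of silencing.

1. Get a matched non-conducting Kir2.1 control. Check the quote, but plasmids packaged in house should fit your budget.

2. Spinfect small fragments with concentrated virus, let them recover for several days, then select at a dose set by a kill curve, usually 0.5 to 2 µg/ml.

3. Start 0.5 to 1 µg/ml dox 48 hours before embedding and refresh it every two days throughout, since withdrawal risks rebound firing. Give the control dox too, because it inhibits collagen-degrading metalloproteinases.

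4. Use your calcium reporter to confirm that transients are suppressed in the gel on days zero, five and ten. Measure growth and viability too, so that sick organoids aren't scored as less invasive.

If selection fails or regrowth is too slow, fall back on blockers, which generally cross collagen readily. Try 1 µM TTX, then 5 µM nifedipine if transients persist, and keep whichever works present for all ten days.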